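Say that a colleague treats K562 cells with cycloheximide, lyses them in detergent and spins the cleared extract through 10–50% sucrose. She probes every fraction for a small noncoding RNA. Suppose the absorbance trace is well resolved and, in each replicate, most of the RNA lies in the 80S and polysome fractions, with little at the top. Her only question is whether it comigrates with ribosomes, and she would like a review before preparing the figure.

The RNA is already in the ribosomal fractions of an unfixed lysate, and that settles the choice of preparation. Native gradients can mislead when an RNA that associates with ribosomes in cells turns up only in the light fractions. That is the occasion for titrating formaldehyde as high as 2%. Her RNA stays with the heavy material unaided, so fixation would cost her peak resolution and add work without improving the answer.

She should keep the native gradients and finish the analysis with the data she has.

1. Mark the 40S, 60S, 80S and polysome regions on each absorbance trace. Match them to fraction numbers, allowing for the tubing volume between the detector and the collector.
2. Quantify the RNA band in each lane from an unsaturated exposure, and subtract the local background.
3. If different proportions of the fractions were loaded, scale each signal to its whole fraction so that the lanes can be added together.
4. Divide each value by the sum over that gradient. This gives a distribution that can be compared across replicates with different amounts of lysate.
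5. Add up the values from 40S to the bottom of the gradient. Give the 80S and polysome shares separately as well, since her trace resolves them.
6. Plot the distribution beneath a representative trace and blot, showing the individual replicates.
7. State in the legend that the cells were treated with cycloheximide and lysed unfixed, and give the gradient buffer and spin conditions. Label the vertical axis as the percentage of recovered RNA signal.

Her routine experiment answers the question she asked. She can go ahead with the figure and write that the RNA comigrates with 80S ribosomes and polysomes under native conditions.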